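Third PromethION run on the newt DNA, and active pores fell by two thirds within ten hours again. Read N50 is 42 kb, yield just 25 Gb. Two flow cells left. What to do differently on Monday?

Plan on nuclease washes and reloads, since long DNA is probably blocking the pores. Make enough library for three or four loads, and wash whenever active pores halve, probably every 8 to 12 hours. I'd also shear to 25 to 30 kb unless you need the longest reads.

Check the old pore scans first. A buildup of "unavailable" pores indicates blocking, and washing a used cell should recover many. If pores are permanently lost, suspect contaminants or bubbles. Repurify if 260/230 is below about 2 or NanoDrop far exceeds Qubit, or re-extract from blood, avoiding skin. If many pores sit empty, load more library.

Run just one cell on Monday. If it still disappoints, save the other and consider HiFi, as some genomes block nanopores even when clean.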